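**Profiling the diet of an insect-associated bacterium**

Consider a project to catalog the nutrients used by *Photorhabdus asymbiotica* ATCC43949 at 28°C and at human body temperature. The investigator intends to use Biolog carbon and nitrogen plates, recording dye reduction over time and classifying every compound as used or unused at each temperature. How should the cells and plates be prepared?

The standard fluid, IF-0a, is a poor starting point. *Photorhabdus* grows and respires weakly in it and does not use inorganic nitrogen in these assays, so empty wells may conceal usable nutrients.

Begin instead with the full modified M9 recipe, in which this strain respires on many carbon sources at 28°C. It contains 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ (pH 6.8), plus 1× Dye A. Carbon plates need Casamino Acids, with 0.05% w/v as the amount to pilot. Nitrogen plates receive 20 mM D-mannose instead. At 37°C, also add 1× RPMI vitamins, and expect far fewer positives even so.

Harvest cells after 48 hours on LB agar at 28°C, adjust to 85% transmittance and dilute 1:100 in the appropriate mix. Read 100 µL wells for 48 hours.

To check the fluid's contribution, compare IF-0a and M9 at 28°C with matched dye, inoculum, 20 mM mannose and 0.05% Casamino Acids, including mannose-free blanks. Score the catalog from the supplemented M9 plates.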